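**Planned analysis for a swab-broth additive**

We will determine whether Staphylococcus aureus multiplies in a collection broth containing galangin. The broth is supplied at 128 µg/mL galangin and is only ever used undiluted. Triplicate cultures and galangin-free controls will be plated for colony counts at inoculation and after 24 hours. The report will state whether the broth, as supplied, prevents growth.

Testing one concentration is customary, and its flaw is that it can miss activity below that dose. Galangin inhibits S. aureus in broth, yet turbidity returns at two to four times the minimum inhibitory concentration. Laboratories' results differ, so claims about the compound generally require a dilution series on one's own strain. Here, however, only the supplied concentration matters, and colony counts measure multiplication directly. We will therefore compare mean log counts at the two times and, if they rise, report that the broth does not prevent growth.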